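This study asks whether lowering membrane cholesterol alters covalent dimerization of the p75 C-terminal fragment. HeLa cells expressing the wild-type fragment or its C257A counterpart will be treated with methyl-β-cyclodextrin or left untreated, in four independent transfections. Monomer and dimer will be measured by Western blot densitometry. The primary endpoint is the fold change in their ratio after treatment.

The decision that most affects this endpoint is the sample buffer, which will contain 1% β-mercaptoethanol. With none, p75-CTF can spread into a heavy smear and leave too little monomer, biasing the ratio upward by an unknown amount. Aggregation is the likely but unproven cause. The customary 5% endangers the dimer, whereas the transmembrane bond can outlast the milder treatment needed to resolve the smear.

1. We will harvest into cold lysis buffer with protease inhibitors and 10 mM iodoacetamide. This limits new disulfides but does not guarantee clean lanes.

2. Because 1% comes from one laboratory without a reported titration, we will test a single wild-type lysate at 0%, 1% and 5%. Empty wells will separate the conditions to guard against diffusion.

3. We will proceed if 1% gives reduced smearing, a well-defined monomer and a persistent dimer. Otherwise we will decrease it to rescue the dimer, or increase it slightly to remove residual smear.

4. Every experimental sample will receive the same SDS buffer, heating and interval before loading, since each influences partial reduction. DTT will not be substituted.

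5. Blots will be probed for the intracellular domain. We will assign the 25–30 kDa band as monomer, and accept the band near 50 kDa as dimer only if full reduction collapses it and C257A lacks it.

6. If the dimer is weak, a separate culture given 10 µM compound E for 16 hours will provide a positive control. It will be excluded from the endpoint because γ-secretase inhibition changes the biology.

7. Using unsaturated, background-corrected signals, we will calculate dimer divided by monomer, then divide each treated value by the untreated value from the same transfection.

8. The report will give the exact β-mercaptoethanol concentration and present the fold changes as comparisons between matched preparations, without claiming an absolute dimer fraction in living cells.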